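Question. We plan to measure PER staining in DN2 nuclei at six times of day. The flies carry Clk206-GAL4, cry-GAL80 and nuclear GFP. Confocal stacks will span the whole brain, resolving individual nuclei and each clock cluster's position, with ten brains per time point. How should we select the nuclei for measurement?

Model answer. The genotype relies on repression, which can leave enough activity to mark unwanted cells. Indeed, cry-GAL80 leaves s-LNvs and DN1as labeled with this driver, and in tracing experiments their fibers can be miscredited to DN2s.

That mistake requires overlapping structures, whereas this experiment measures resolved nuclei. The s-LNv nuclei lie ventrolaterally and the DN1a nuclei anteriorly, apart from the posterior dorsal DN2s. Green label in those groups cannot change the PER signal inside a DN2 nucleus.

Use the ordinary method. Find the GFP-positive nuclei at the DN2 position, outline each, measure mean PER intensity and subtract local background. Incomplete GAL80 silencing cannot alter this answer, so no arbor exclusion or second driver is needed.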